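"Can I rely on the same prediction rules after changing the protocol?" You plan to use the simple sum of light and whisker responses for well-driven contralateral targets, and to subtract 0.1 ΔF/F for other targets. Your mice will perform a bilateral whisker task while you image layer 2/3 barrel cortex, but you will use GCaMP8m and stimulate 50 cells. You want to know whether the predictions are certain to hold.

They are not certain, although they are the right starting point. Full summation in contralateral-preferring targets, with a deficit near 0.1 ΔF/F in untuned and ipsilateral-preferring ones, holds for class averages with GCaMP6s and 30 soma-targeted C1V1 cells at 6 mW each. That is with a 500 ms pairing at discrimination threshold, read out over the following 500 ms. You are changing both indicator and ensemble size, so neither the split nor its magnitude is assured.

To check, spend a few sessions presenting light, bilateral deflection, their combination and blanks at random, each on about 15% of trials. Use unilateral trials for the remainder, and sort activated targets by side with a rank-sum test (p < 0.05). Subtract each class's combined response from the sum of its separate responses, at your chosen power and a lower one. Measure the loss in untargeted whisker-responsive neighbours too, as they need their own discount.

Keep the simple sum wherever the deficit is near zero, and elsewhere subtract your measured value in place of the borrowed 0.1.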